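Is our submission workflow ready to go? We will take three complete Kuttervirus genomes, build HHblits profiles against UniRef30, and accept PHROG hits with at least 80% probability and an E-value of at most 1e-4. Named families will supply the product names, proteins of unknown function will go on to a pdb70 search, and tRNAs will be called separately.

Weak, spurious hits are the common concern, and your cutoffs deal reasonably with those. However, the workflow gives a second test only to items that lack an answer. Wherever that is done, blanks get filled while confident mistakes pass untouched, since the first test measured similarity and never examined the name.

Here, a protein from a misnamed family would bypass pdb70 and enter the public record, potentially three times.

Expect this if your genomes carry phrog_800 and you use the September 2021 release. It is labelled "terminase small subunit", but is probably a deoxynucleoside kinase: it matches those structures, and its gene sits with nucleotide metabolism genes, far from the usual terminase pair.

Before submitting, send every profile to pdb70 and inspect coverage. Add a scan for normally single roles that occur twice, and read the genes around each. When duplication, neighbours and structure all oppose a label, replace it even if the family match is superb. Here you would write "putative deoxynucleoside kinase", recording the original name, release and evidence.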